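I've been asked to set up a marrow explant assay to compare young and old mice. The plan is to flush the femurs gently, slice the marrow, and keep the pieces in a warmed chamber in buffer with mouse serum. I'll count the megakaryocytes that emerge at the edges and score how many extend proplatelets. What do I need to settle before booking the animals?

I shouldn't copy the buffer recipe without thinking about the serum. In some cultures of mature mouse megakaryocytes, at any rate, taking it away makes more cells form proplatelets within a day. If it holds my counts down, I'll have fewer events with which to compare ages. But the outcome varies from lab to lab, and those are cultured, enriched cells. Mine will have matured in the animal, so I need to find out whether explants respond.

I'll share slices from each of three mice between chambers with and without serum, keeping slice size, slice number and any thrombopoietin equal. I'll score them at our planned time and at 24 hours.

The counting matters most. I need both the proplatelet-bearing cells and all live megakaryocytes around each slice. If round cells die, or fewer crawl out, the percentage could look better with no real gain.

I'd also like a reference in the system where the effect is known. I'll give lineage-depleted marrow 72 hours in DMEM with serum, hirudin and 50 ng/mL thrombopoietin, then enrich on a gradient. Half will get serum and hirudin for 24 hours and half will get neither, at matched density and thrombopoietin, again for three preparations. That should help me tell whether a negative result is peculiar to explants.

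Cultured marrow cells make more numerous, narrower tips without serum, so I won't pool shape measurements across buffers. I'll also reserve one serum lot, as a new one would mean retesting. Should the slices need serum, I can try 50 nM palbociclib for 24 hours against DMSO. It boosts formation in cultured mouse marrow megakaryocytes, though in explants it would be an experiment.

I'll book the three pilot mice first. Both age groups will go serum-free only if the explants stay healthy and give a higher number and percentage of forming cells.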